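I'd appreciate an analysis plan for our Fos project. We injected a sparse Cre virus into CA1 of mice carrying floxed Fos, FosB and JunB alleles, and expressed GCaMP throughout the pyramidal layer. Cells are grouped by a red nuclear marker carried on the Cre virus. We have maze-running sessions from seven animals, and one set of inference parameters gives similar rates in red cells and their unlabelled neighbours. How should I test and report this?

A rushed answer might claim that your similar rates hide extra spikes in the cells that still have Fos, and so introduce a difference without grounds. That concern belongs to CA1 cells sorted by a Fos activity reporter, where induced cells show smaller transients per spike in slices. Your red marker identifies deletion of Fos, FosB and JunB, which leaves calcium signal per spike similar to wild type. The ordinary analysis is appropriate.

1. Keep the same inference parameters and quality criteria for both groups, with no rescaling.
2. Compare knockout cells with unlabelled neighbours from the same fields and running periods.
3. Calculate the knockout-minus-control difference in mean inferred rate for each mouse, then report the average and its confidence interval across the seven animals.
4. Show transient frequency, amplitude, duration and integral too, since a mean rate can conceal changes in activity structure.

If the interval is narrow and spans zero, state that inferred firing was similar in knockout and control cells, and give the largest difference the interval allows.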